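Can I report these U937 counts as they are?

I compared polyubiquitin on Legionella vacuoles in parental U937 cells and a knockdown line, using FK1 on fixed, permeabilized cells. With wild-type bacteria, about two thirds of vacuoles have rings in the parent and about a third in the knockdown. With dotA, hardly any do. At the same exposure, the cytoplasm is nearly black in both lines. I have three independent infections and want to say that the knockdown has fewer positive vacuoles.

Best answer: Yes, use the counts you have.

Ring counting becomes misleading when FK1 stains cytosolic polyubiquitin so brightly that a coated vacuole no longer stands out. In that case, you would release the vacuoles and stain them from a postnuclear supernatant. However, your cytoplasm is nearly black in both lines at the same exposure, so there is nothing to conceal a rim. Your wild-type and dotA samples also separate, and the parent sits within the usual range of roughly 55–80%. Isolation would be an optional cross-check.

Finish the analysis normally. Select vacuoles without looking at the ubiquitin channel, set the threshold from dotA, and score at least 100 per replicate. Compare the lines using each independent infection as the unit, and report a lower fraction of polyubiquitin-positive vacuoles in the knockdown.

Experience with U937 background varies between labs, and nobody knows why. Include images showing your dark cytoplasm and both controls, and look at them again whenever you stain a new batch.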